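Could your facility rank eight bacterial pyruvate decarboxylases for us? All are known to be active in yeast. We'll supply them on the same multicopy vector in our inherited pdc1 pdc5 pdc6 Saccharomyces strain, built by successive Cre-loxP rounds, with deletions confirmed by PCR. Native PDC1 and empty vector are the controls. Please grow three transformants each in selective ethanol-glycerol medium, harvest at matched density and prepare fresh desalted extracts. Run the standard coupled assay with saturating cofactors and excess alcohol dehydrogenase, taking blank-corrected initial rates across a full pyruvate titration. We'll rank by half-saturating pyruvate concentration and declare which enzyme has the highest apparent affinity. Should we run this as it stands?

The quantity wanted is each enzyme's half-saturating pyruvate concentration, and the record is NADH oxidation in a yeast extract. I first wonder whether anything else in that extract could shape the curve. The three native decarboxylase genes are deleted, and any remaining pyruvate-dependent NADH consumption would appear in the empty vector titration.

Successive Cre-loxP rounds can leave chromosomal rearrangements that deletion PCRs miss. That could matter for growth or flux comparisons, but all eight enzymes share this host and are measured outside the cell. I see no convincing route from a rearrangement to altered pyruvate affinity. Likewise, plasmid copy number and codon usage change the amount of enzyme, which moves the maximal rate without moving the half-saturation point. Since all eight are active in yeast, an unmeasurable signal is unlikely.

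Could growth select for altered enzymes? Ethanol and glycerol support this strain without decarboxylase activity, so there is little pressure to improve it, and three transformants should expose an odd clone. Desalting removes endogenous pyruvate and small effectors, saturating cofactors restore thiamine diphosphate and magnesium, and excess alcohol dehydrogenase keeps the coupling step from limiting the rate.

That leaves curve shape. Yeast Pdc1 is activated by its substrate and gives sigmoidal kinetics, whereas bacterial enzymes are commonly hyperbolic. A full titration shows which applies, and half-saturation is a fair comparison for either. The claim is also appropriately limited to apparent affinity under the assay conditions.

I am fairly confident that none of these concerns threatens the ranking. Yes, I would run it as it stands and name the enzyme with the lowest half-saturating concentration, reporting a tie if the replicates cannot separate the leaders.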